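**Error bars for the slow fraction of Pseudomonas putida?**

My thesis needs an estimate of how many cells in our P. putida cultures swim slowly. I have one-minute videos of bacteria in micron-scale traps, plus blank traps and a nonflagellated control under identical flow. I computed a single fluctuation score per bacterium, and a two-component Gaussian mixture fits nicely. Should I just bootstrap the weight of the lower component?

**Top answer**

Bootstrapping that weight could give you tight error bars around an overestimate. Trapped swimmers can have prolonged slow episodes, perhaps because walls interfere with flagellar bundling. A cell filmed mostly during one joins your lower component.

Change what you count first. For every bacterium, take the SD in a running 5-second window and divide by the blank-trap SD. Pool the results with equal weight per cell. If there are two modes, fit your mixture to them and split where the weighted curves intersect. Otherwise, show the continuous distribution.

Next, let q be the proportion of a cell's windows under the split. Try q above 0.9 for persistently slow, below 0.1 for persistently fast, and switching for the rest. Those cutoffs are unvalidated, so vary them. Report all three groups, plus mean q as time spent slow. Keep cells resembling your nonflagellated control, and say how many there are.

A minute may be too short. Reanalyze shortened clips, and if the persistently slow fraction is still dropping at full length, call it an upper bound and film longer. Then bootstrap cultures and cells, since overlapping windows are dependent.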